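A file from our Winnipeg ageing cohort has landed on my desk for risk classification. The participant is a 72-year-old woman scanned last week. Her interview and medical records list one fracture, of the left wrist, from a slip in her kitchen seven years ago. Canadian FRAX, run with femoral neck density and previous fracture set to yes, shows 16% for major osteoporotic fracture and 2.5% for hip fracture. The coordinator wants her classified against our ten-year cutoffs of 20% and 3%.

Before copying those numbers, I should think about whether the yes-or-no fracture entry loses anything important. With old fractures, it does so when someone has had a clinical vertebral fracture or at least two qualifying fractures. Either history calls for multiplying major fracture probability by 1.3, and multiple fractures also call for multiplying hip probability by 1.7. This woman has had one fracture, at the wrist. The ordinary entry represents that history adequately, so I can work as usual.

First, I check age and timing. She is over 40, and the break came seven years before the scan. The separate issue of extra risk within two years of a fracture does not arise.

Second, I check that the fracture qualifies. It was clinically diagnosed, and a slip from standing height is low trauma. The wrist is not among the excluded sites, which are the skull, neck, hands, ankles and feet. Her interview and records agree on the count.

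Third, I review the calculation. It used the Canadian model and femoral neck density, and yes was the correct answer for previous fracture. There is no reason to rerun it.

Fourth, I take the probabilities as printed and compare them with the cutoffs. Her major fracture probability of 16% is below 20%, and her hip probability of 2.5% is below 3%. Being fairly near a cutoff is no reason to inflate either estimate.

Finally, I enter both values with the scan date and the fracture's site and date, so that anyone reviewing the file can follow the decision. My note to the coordinator will read: "Her ten-year probabilities are 16% for major osteoporotic fracture and 2.5% for hip fracture. These account for her earlier wrist fracture, and she is below both cutoffs."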